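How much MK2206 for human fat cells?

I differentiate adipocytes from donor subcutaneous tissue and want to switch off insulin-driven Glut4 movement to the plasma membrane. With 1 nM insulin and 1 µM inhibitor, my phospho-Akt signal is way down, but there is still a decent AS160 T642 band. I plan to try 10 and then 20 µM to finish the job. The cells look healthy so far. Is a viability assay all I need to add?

Best answer: You may have finished the job already. MK2206 can eliminate Glut4 translocation with plenty of phospho-T642 left over, so your band is no reason to go higher. That knowledge comes from a mouse line, and labs disagree, so test it in your donors' cells.

Introduce HA-Glut4-GFP at roughly native levels. After two hours without serum, apply vehicle or half-log doses from 0.01 to 10 µM for an hour, followed by half an hour with or without 1 nM insulin. Label HA on unpermeabilized cells and record HA/GFP after background subtraction. Aim for 50 cells per condition and three or more independent runs.

Now calculate (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). Use the smallest dose that meets a cutoff chosen beforehand, say 0.05–0.10.

Viability cannot tell you whether the block works through Akt. For that, coexpress modest amounts of drug-resistant Akt2-W80A and confirm that translocation returns fully at your dose. If rescue fails above 1 µM, you could be inhibiting the mutant or hitting other targets.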